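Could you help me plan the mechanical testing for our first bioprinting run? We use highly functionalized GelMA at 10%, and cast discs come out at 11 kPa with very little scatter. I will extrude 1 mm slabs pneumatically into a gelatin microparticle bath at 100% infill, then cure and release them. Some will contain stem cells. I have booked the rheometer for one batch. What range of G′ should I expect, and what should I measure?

GelMA printed in this kind of bath can have less than a tenth of its cast modulus, even at full infill. The likely reason is that embedded particles melt into pores, an effect that modest dilution and porosity corrections badly underestimate.

Plan around 11 kPa divided by 15–20, or very roughly 0.6 kPa, and be ready for less. That factor is thinly supported, so your own ratio should replace it.

Extend the booking to three independent batches and write down each extrusion pressure. Your tight cast replicates will understate the scatter among prints.

Once the bath is gone, punch 8 mm discs from prints and same-ink castings. Run both on sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.

Keep extra discs in culture medium at 37 °C for a day, and weigh them wet and again freeze-dried. Expect the wet-to-dry ratio to be about double in prints.

Stem cells should change the starting modulus little, but retest within the week, since thriving cultures can soften further.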